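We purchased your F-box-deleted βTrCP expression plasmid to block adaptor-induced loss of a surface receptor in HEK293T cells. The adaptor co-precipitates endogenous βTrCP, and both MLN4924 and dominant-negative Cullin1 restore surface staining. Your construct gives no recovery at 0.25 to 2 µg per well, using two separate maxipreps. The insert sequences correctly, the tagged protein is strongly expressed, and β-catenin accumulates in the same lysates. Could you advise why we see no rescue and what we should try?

βTrCP remains your best candidate, because F-box-deleted βTrCP can stabilise one substrate yet fail to rescue another. The β-catenin accumulation shows that the construct is active, so more DNA or another preparation is unlikely to help.

Deplete BTRC and FBXW11 together, using 10 to 20 nM siRNA each for 48 to 72 hours, and verify both knockdowns. Residual protein may suffice, so the firmer test is a double CRISPR knockout, with every allele sequenced. Clones may grow poorly. Add each paralogue back separately, since they may not be interchangeable. Receptor loss that disappears in the knockout and returns with add-back establishes the requirement.

If the adaptor has a recognisable βTrCP phosphodegron, compare its serine mutant with wild type in those lines. Their difference should vanish in the knockout, unless the serines also bind other partners.

Why the construct misses some targets is uncertain, but two possibilities are quick to check.

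1. Inhibition may be sufficient for β-catenin but insufficient for an abundant adaptor. Reduce adaptor DNA five- to twentyfold, introduce our construct a day earlier, and gate on a cotransfected marker.
2. The receptor may be stabilised but held inside the cell, because the construct still binds substrates and could trap the complex. This is less likely given your surface rescue with Cullin1 inhibition, but blotting your existing lysates for total receptor checks it quickly.

Should receptor loss persist in a verified double knockout that accumulates β-catenin, another F-box protein may act instead of, or alongside, βTrCP, since co-precipitation does not establish a requirement. We then suggest an F-box siRNA screen or mass spectrometry of adaptor pulldowns. Treating with 1 µM MLN4924 for four hours before lysis helps preserve substrate-bound complexes.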